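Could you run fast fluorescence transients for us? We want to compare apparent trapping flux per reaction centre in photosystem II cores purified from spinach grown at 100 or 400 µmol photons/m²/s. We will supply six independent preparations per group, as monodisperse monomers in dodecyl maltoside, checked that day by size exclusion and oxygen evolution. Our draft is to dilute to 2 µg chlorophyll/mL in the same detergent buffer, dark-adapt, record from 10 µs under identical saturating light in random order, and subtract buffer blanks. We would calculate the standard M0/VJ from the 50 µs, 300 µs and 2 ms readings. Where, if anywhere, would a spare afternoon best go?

The detector records fluorescence yield, and when I write out M0/VJ, the maximum fluorescence cancels. What remains is four times the rise from 50 to 300 µs divided by the rise from 50 µs to 2 ms. Calling that trapping per centre requires fluorescence to track QA reduction, with the early rise paced by photon arrival and the 2 ms level providing the right scale for closure.

Several possible disturbances are already covered. Monodisperse monomers exclude excitation sharing between centres, dilution makes reabsorption small, oxygen evolution guards against damaged donor sides, and blanks and random order handle background and drift. Purification removes the peripheral antenna, where much light acclimation occurs, so the groups may well be alike, but cores are the stated subject.

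What none of this establishes is that the rise reports closure alone. Cores have little downstream quinone, so I would expect them to close early in saturating light. Yet closing a core does not necessarily bring it to full fluorescence. Further excitation of closed centres can raise the yield through slower changes in the complex, while donor-side quenching can shape the earliest readings. The denominator may therefore include processes with their own clocks. If those differ between groups, six preparations could give a reproducible difference unrelated to trapping. Even an apparent flux should respond to the photon supply.

That suggests a test on the same instrument. A rise governed by trapping should take twice as long at half the intensity, so curves should coincide when plotted against intensity multiplied by time. Steps limited by their own kinetics would break that agreement.

I would spend the afternoon recording fresh dark-adapted aliquots from both groups at full, half and quarter intensity. If the curves coincide through the dose delivered by 2 ms at full intensity, proceed with M0/VJ as an apparent trapping index. If they separate, report it only as an empirical measure of fluorescence rise shape, without attributing group differences to trapping flux.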